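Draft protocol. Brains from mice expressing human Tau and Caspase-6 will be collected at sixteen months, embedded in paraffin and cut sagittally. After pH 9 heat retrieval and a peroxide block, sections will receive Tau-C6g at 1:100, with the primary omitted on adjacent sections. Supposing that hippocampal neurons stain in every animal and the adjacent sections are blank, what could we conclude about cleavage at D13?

Comments. Background from the secondary antibody is a familiar worry in mouse tissue, but the blank adjacent sections would dispose of it.

The remaining gap is that no specimen receives the antibody while lacking its intended target. Without one, intended and unintended binding are indistinguishable, since both need the primary and both can recur faithfully in the same cells.

Wild-type brain is such a specimen, because mouse Tau lacks the epitope, and Tau-C6g stains it under these conditions. The molecule responsible is unknown and might explain every labelled neuron. Your result could be reported only as immunoreactivity that does not establish D13 cleavage. Revise the protocol around a denaturing blot:

1. Homogenize frozen brain from your line, Tau-only mice and wild types in RIPA with protease and phosphatase inhibitors.
2. Digest 200 ng of recombinant human Tau with 330 ng of active Caspase-6 at 37°C for one and four hours, keeping undigested controls.
3. Heat lysate containing human Tau at 95°C for five minutes and centrifuge. Acetone-precipitate the supernatant, resuspend in caspase buffer and digest 100 µg likewise.
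4. Run these beside 20 µg of each lysate, and probe with Tau-C6g overnight at 4°C.
5. Score a Tau-sized band as positive if wild-type brain and undigested recombinant Tau lack it. Attribute it to Caspase-6 only if it exceeds the Tau-only signal.
6. Record absent bands as inconclusive, especially if the digested brain control is negative too, because the antibody can fail to recognise cleaved brain Tau.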